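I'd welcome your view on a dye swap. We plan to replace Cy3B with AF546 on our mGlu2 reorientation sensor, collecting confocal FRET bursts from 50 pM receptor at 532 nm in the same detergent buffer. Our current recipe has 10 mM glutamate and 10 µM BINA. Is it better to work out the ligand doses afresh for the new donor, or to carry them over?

A donor swap with modulator in 200,000-fold excess can be troublesome. If the new dye calls for a different laser, that light may also excite the free compound, whose combined emission masks single molecules. This is probably what happens with BINA at 488 nm. AF488 users therefore go from 10 µM to 1 µM, which keeps bursts detectable and still reorients the receptor fully with saturating glutamate.

That problem depends on the bluer excitation, however, and you'll be at 532 nm. Free BINA will see the same green light whichever dye is on the protein, and 10 µM is known to work there with both Cy3B and AF546. Take your second option. Carry over 10 mM glutamate and 10 µM BINA, and process the bursts in the usual way.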